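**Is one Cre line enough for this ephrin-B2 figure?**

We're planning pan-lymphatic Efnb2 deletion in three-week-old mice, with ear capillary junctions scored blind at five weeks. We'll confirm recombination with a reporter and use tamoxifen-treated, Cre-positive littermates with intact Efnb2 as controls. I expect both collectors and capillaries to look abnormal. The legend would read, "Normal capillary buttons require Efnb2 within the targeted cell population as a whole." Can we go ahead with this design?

Yes, one line is enough for that sentence.

A second driver becomes necessary when you want to say that capillary cells need their own Efnb2. In juvenile ears, deleting it with Pdgfb-CreERT2 leaves buttons disorganized even though that driver normally misses lymphatic capillaries. This probably follows from the harm done to collectors. It is why a pan-lymphatic knockout can't pin the requirement on capillaries, and why untargeted vessels in a mutant aren't automatically healthy controls.

Your legend, however, refers to the targeted population as a whole. It holds whether the buttons depend on Efnb2 in capillaries, in collectors or in both. Your baseline also comes from separate control animals that share the Cre and tamoxifen exposure. No outcome from a capillary-sparing line would change the statement you plan to make.

Do the usual VE-cadherin and LYVE1 staining, and pick capillaries by their blind ends, since mutant collectors gain LYVE1. Run the experiment as designed, and if the mutant buttons are disorganized relative to controls, use the legend as written.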